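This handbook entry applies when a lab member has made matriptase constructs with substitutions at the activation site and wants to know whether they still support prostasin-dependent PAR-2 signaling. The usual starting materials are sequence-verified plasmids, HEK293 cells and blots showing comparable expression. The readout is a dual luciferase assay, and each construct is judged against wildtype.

Supply prostasin by cotransfection. Soluble prostasin stimulates wildtype matriptase but leaves zymogen-locked R614Q silent, although R614Q signals about equally well with the anchored enzyme. Neither a good wildtype response nor matched blots will expose this false negative.

1. Plate 250,000 cells per coated well in a 24-well plate, and allow 24 hours for attachment and growth.
2. Transfect 100 ng of full-length, active prostasin plasmid with its anchoring signal intact. This choice matters most, probably because the weak zymogen needs its partner in the same membrane.
3. In that mix, include 100 ng each of matriptase, PAR-2 and HAI-1 plasmids, 50 ng of serum response element firefly reporter and 20 ng of Renilla. Never vary HAI-1, since it restrains constitutive signaling and preferentially inhibits cleaved matriptase.
4. Pair each construct with empty vector, active prostasin and inactive S238A prostasin. Include wildtype, R614Q, catalytically dead S805A and no matriptase, so that you can tell whether both active sites are needed.
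5. Replace the medium at 18 and 48 hours, then serum-starve overnight to lower background. Add no prostasin protein.
6. Read firefly/Renilla and divide by the no-matriptase value for the same prostasin condition, which accounts for prostasin's own contribution.
7. Require wildtype and R614Q to respond, with dead enzymes and single proteases near background. If R614Q fails, fix the assay first, because other negatives cannot be interpreted.
8. Confirm with alkaline phosphatase-tagged PAR-2 in fibroblasts, because reporter induction can be modest. Wash 48 hours after transfection, collect medium for four hours, and strip with 10 nM trypsin for 20 minutes. Normalize released/stripped activity to empty vector. Wildtype may act without prostasin here, while R614Q still needs it.

The evidence for anchorage rests on one overexpressed mutant, and the delivery formats also differ in dose and duration. A positive result does not identify which protease cuts PAR-2.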